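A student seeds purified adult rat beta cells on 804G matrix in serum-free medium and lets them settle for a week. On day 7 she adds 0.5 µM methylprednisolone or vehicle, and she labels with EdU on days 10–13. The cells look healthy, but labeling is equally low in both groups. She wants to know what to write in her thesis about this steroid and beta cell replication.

**1. How can healthy cultures give such a flat result?**

Under these conditions, beta cells can lose their proliferative response to glucocorticoids by day 6 while nearly all remain alive. An active steroid first added on day 7 can therefore look just like vehicle. Longer labeling or more wells will not bring the response back. She should write, "No increase when started on day 7; inconclusive because cells may have lost responsiveness."

**2. How should she repeat the experiment if it must still end on day 13?**

She should start by day 3 and treat for longer, since early, continuous exposure keeps recruiting cells for about two weeks.

She seeds on 804G in Ham's F10 with 10 mM glucose, 0.5% lipid-rich albumin, 2 mM glutamine and 50 µM IBMX. On day 1 she counts baseline live cells and adds steroid or vehicle, then renews medium and treatment every three days. She gives 10 µM EdU on days 10–13, well past the two days of exposure needed before labeling.

Because labeling can rise without population growth, she also counts live cells across whole parallel wells with Hoechst and propidium iodide, dividing by vehicle and baseline counts separately. A responsive culture should expand roughly 1.5-fold.

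**3. How can she tell whether the delay caused the original failure?**

She splits each preparation between day 1 and day 7 starts, each with vehicle controls of the same age. Both get six days of exposure, with EdU for the last three. A response only after the early start confirms a timing effect. If neither responds, she checks dose, glucose and EdU detection.

This check is worthwhile because evidence for the window is thin, its mechanism is unknown, and starts on days 4 and 5 are untested. Other mitogens, species or culture systems need their own comparison of start days.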